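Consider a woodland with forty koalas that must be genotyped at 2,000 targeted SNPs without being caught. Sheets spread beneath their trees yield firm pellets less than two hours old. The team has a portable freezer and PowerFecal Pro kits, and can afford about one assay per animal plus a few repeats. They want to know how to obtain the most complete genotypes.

Most people would freeze the pellets and shave them later, yet this can lose well over half the panel. A better procedure follows from where the DNA lies.

1. A locus is called only when enough koala template reaches the assay. Total DNA includes food and microbes, so the quantity to minimise is missingness, m = uncalled loci / 2,000.
2. Pellets pick up gut cells on their surface. We therefore want the entire surface with little underlying material.
3. A blade takes plant matter and inhibitors too. Moving liquid probably leaves most behind, although that explanation is unproven.
4. Still liquid recovers little, so agitation is required.

Hence, at collection, shake each pellet in a roomy tube containing 800 µL of CD1 lysis buffer, keeping it intact. Remove it, freeze the wash promptly at −20°C, and feed that liquid into the kit's first step within a month.

Expect m to approach that of tissue. Because the evidence is limited, settle shaking time and force in a pilot, inspecting the highest m values and agreement between repeat pellets.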